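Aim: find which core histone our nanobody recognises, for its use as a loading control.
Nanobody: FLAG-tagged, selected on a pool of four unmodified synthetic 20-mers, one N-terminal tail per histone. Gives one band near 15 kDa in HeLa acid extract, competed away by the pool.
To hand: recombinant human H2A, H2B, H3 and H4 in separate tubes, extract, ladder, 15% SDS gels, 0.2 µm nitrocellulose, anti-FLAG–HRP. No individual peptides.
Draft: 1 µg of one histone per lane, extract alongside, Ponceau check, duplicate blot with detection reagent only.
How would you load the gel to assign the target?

On a 15% gel, H4 runs clearly ahead, while H2A, H2B and H3 crowd together near 14 to 17 kDa. The extract band alone therefore cannot name the target, but with each histone in its own lane, identity comes from the tube and those small differences in migration no longer matter.

Once boiled in SDS, each histone reaches the membrane unfolded, with its tail available much as the selection peptide was. Bacterially expressed histones lack the usual tail modifications, which suits a binder selected on unmodified peptides. A free or tagged N-terminus could differ from the native one and weaken binding, but that is a possibility to pursue only if every recombinant lane is blank. The existing extract band already shows that the epitope survives denaturation and blotting, and competition by the pool ties that binding to the tails. Individual peptides would add little to what the separate proteins will tell you.

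During transfer, small basic proteins can move poorly or pass through the membrane. The 0.2 µm nitrocellulose limits passage, and 1 µg is readily visible with Ponceau, so a missing protein will not be mistaken for a negative. During probing, that much positively charged protein could attract the detection antibody nonspecifically, which your duplicate blot would reveal. H2A and H4 also begin with similar sequences, so cross-reaction is conceivable, but separate lanes would display it directly. The extract alongside confirms that the nanobody and detection worked that day. Each plausible way of misreading the blot is thus already covered by the draft.

Load it as you planned: ladder, H2A, H2B, H3 and H4 at 1 µg each in separate lanes, then HeLa extract at the amount that gave your band. Repeat that order for the duplicate receiving only anti-FLAG–HRP. Assign the target to the histone that lights up with the nanobody and stays blank without it.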